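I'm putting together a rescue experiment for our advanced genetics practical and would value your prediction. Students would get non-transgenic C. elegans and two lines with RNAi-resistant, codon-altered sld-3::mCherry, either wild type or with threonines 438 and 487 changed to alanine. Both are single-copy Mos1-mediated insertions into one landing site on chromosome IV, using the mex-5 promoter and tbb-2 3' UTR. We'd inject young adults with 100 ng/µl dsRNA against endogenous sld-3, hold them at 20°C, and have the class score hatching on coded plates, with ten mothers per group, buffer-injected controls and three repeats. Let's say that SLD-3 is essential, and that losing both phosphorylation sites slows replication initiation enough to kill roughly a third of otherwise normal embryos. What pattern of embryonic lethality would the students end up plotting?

The pattern depends on the dsRNA removing endogenous SLD-3 while sparing the transgenes. Recoding should achieve that, provided the dsRNA falls within the altered region. Because both constructs share a landing site and regulatory sequences, their expression should be comparable, and a quick look at mCherry would reveal germline silencing in either line.

One concern is timing. Eggs laid soon after injection still carry protein made before the RNAi took effect, so including them would dilute lethality in both the non-transgenic and mutant groups. This could noticeably flatten the plot, but it is easily avoided by moving the mothers to fresh plates about 24 hours after injection and scoring the next day's eggs. Give those eggs at least another 24 hours to hatch after removing the mothers.

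I also considered whether the mex-5 promoter could leave embryos short of SLD-3, since it supplies maternal product while inherited RNAi can suppress the embryo's own gene. That would spoil the comparison only if the supply ran out before hatching. Most embryonic divisions happen within the first several hours, and maternal replication proteins commonly suffice for them, so a shortage is more likely to appear in larvae, which you aren't scoring.

Your students should therefore plot three distinct levels after dsRNA injection. Non-transgenic mothers should give very high lethality, probably roughly 90–100%. The wild-type transgene should bring that down to near background, and the double-alanine line should give partial rescue, with roughly a third of embryos dying, or slightly more if depletion or tagging adds a small cost. All three buffer-injected groups should show only a few percent lethality, including the mutant line, because endogenous SLD-3 should cover its defect. The gap between the two transgenic lines under RNAi is the measure of what the phosphorylation sites contribute.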